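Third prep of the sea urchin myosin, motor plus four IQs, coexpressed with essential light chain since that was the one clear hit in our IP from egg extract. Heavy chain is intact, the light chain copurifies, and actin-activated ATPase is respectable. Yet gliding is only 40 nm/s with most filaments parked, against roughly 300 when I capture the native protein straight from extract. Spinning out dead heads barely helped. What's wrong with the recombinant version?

My best bet is a missing light chain, probably calmodulin. Bare IQ motifs leave a floppy, sticky lever, so ATPase survives while gliding suffers. Your native motor arrives fully equipped, but a washed IP favors the tightest binder and can miss calmodulin even when it fills most IQs.

- Preincubate with calmodulin, titrating up to 10 µM in EGTA buffer, and keep it in every assay solution. If speed recovers, also coexpress it and add it during purification.
- In parallel, try regulatory light chain, ideally from urchin, alone and with calmodulin. Excess of one chain can slow gliding, probably by taking another's sites.
- Repeat the IP in 1 mM calcium alongside 1 mM EGTA, since some necks retain calmodulin through washes only in calcium.
- If neither chain helps, suspect surface attachment. Capture through a tail tag on a blocked coverslip, or add a spacer, since short constructs often glide poorly when adsorbed directly.

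Failing that, add myosin-depleted egg extract to the immobilized motor, wash and retest. Rescue suggests another partner or phosphorylation, which mass spectrometry of gently washed native protein could identify.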